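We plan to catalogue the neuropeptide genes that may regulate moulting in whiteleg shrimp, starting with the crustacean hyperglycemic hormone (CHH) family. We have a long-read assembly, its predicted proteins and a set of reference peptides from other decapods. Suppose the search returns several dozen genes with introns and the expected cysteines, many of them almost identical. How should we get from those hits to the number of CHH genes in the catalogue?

Start from how a hit arises. An annotator reports a gene wherever assembled DNA has the right structure, whoever that DNA belongs to. In whiteleg shrimp, the genome includes multiple near-identical copies of a nimavirus of about 280 kb. This virus carries CHH-like genes with open reading frames, conserved domains and predicted introns, and they appear to inflate the family count. The total therefore breaks down as follows:

Total hits = copies in host sequence + copies inside virus + copies with unknown surroundings.

Gene structure cannot separate these terms. Nor can read depth, since separately assembled insertions can each have ordinary coverage. What distinguishes them is the unit that was repeated, which gives the procedure.

1. Align the contigs bearing near-identical hits against each other, and follow the shared block to its ends, over hundreds of kilobases if necessary. Immediate neighbours may look like shrimp genes too.
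2. Search the whole block with both proteins and profiles, since some core viral proteins barely resemble those of distant relatives.
3. Call a copy virus-borne if it lies among several large DNA virus genes, such as DNA polymerase, capsid and envelope genes. Accept copies in distinct, ordinary host sequence as paralogs. Leave those on short contigs unresolved.
4. For a viral block, first try reconstructing the whole unit. Build a consensus from genomic BLASTN matches and extend it to both ends. Sum the matched length above 95% identity, which suits these recent insertions, and divide by consensus length. Compare this amount of virus, in copies' worth, with the gene count. Parts can be unevenly represented, so location decides each assignment.

Why are there so many extra genes? Most likely each insertion brought another, although some may be uncollapsed haplotypes or redundant contigs from fewer insertions. The decision does not depend on which, because neither involves the shrimp duplicating its own gene. Enter the copies in host sequence as the catalogue's count, and list the other two groups separately.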